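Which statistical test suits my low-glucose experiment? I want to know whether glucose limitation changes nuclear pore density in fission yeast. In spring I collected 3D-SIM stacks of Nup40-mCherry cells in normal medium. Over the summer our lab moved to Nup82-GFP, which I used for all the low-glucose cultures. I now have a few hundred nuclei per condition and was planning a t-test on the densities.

No test can isolate glucose in these data, because medium, marker and session all changed together. Each tagged nucleoporin has its own characteristic count, and picking one of similar intensity or from the same part of the pore would not have protected you.

Split Nup82-GFP cultures between both media and image them together, on several independent occasions. Run Nup40-mCherry in normal medium as well to learn how your old baseline relates to the new one.

Select cells at one cell cycle stage. Find spots by successively masking the brightest voxel with a spheroid 320 nm wide and 625 nm deep, stopping at 25% of the nuclear maximum. Inspect the detections, then lock the settings. Divide counts by convex hull area, because starved nuclei may differ in size.

Now express each density relative to the mean of that day's Nup82-GFP normal-medium control. Test whether the replicate mean ratios differ from one. For confirmation, repeat both media with Nup40-mCherry and compare ratios between the tags. Their raw densities need not agree.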